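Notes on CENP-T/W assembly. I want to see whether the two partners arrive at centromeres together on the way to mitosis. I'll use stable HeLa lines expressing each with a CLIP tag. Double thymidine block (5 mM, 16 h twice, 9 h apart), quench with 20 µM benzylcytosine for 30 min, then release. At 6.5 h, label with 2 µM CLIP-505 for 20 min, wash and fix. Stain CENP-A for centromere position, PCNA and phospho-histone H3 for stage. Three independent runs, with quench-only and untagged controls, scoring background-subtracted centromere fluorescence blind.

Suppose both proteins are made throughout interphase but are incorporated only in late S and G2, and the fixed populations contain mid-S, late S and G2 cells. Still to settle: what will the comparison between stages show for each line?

Your quench makes the existing tagged protein dark, whether it is centromeric or soluble. Once the blocker is washed out, protein made during the 6.5 h chase remains reactive, and CLIP-505 labels it wherever it sits. Centromeric signal therefore requires both synthesis after the quench and incorporation before fixation.

One place signal could be lost is the soluble pool, where old, dark protein and untagged native protein compete with new molecules for sites. To erase the stage difference, they would have to supply nearly all the loading. With continuous synthesis for 6.5 h, roughly a quarter to a third of a cycle, an appreciable share should be labelable. Different pool sizes or turnover could make one line dimmer without shifting its loading window.

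Conversely, incompletely quenched protein would light up centromeres at every stage, but your quench-only control measures that directly. New protein that hasn't been incorporated will also be labelled, and it will either remain diffuse or be degraded. Mid-S nuclei may therefore glow, but local background subtraction at CENP-A spots should remove that contribution. Fixation retains the chromatin-bound fraction you want.

The last concern is that all cells have had the same chase, so their stages reflect different rates of progression. That does little harm because you stage each cell individually. A cell still in mid-S has not entered the loading window, while a G2 cell has passed through late S since the quench.

Both lines should therefore show little or no centromeric CLIP signal in mid-S, clear signal in late S, and similar or, more likely, stronger signal in G2. Compare that pattern within each line, since absolute brightness may differ. Matching patterns would show that CENP-T and CENP-W load in the same window, consistent with arriving together, though they would not prove delivery as one complex.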